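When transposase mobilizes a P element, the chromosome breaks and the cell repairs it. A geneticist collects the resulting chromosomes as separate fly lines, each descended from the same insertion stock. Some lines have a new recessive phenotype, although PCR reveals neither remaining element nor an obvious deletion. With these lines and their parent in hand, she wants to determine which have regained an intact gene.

The customary test reads a few hundred bases across the site, but it assumes that any damage begins at the break. Indels of a few bases can lie 1–2 kb away, with normal sequence in between. A better test follows from what each observation can reveal.

First, a read certifies only the bases it covers. Overlapping amplicons must therefore span at least 2 kb each way and include the complete transcript and promoter.

Second, a few bases barely alter a fragment's migration. Every amplicon must therefore be sequenced, using homozygous DNA so that the other chromosome cannot confuse the result.

Third, differences from the assembly comprise inherited polymorphisms plus new mutations. Subtracting variants found in the parent, background strain and other alleles leaves the candidates. An independent PCR then excludes amplification errors.

Finally, a new change need not be causal, so deficiency complementation and transgenic rescue must test the gene assignment.

Repair is only the inferred source of these lesions, and the few examples establish no maximum distance. If the phenotype maps to an apparently unchanged locus, widen the interval.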